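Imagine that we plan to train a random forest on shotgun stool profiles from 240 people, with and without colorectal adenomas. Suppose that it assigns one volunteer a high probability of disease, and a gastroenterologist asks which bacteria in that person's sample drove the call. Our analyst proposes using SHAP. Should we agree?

Yes, we should. You may remember that SHAP leaves shorter gut biomarker lists than Gini importance when features must pass the knee in every split. That finding differs among labs, so you'd check it on your own cohort when building such a list.

But look at what the doctor wants: an explanation of one prediction. Gini gives each species a single score for the whole forest and says nothing about this volunteer. SHAP divides the gap between this prediction and the baseline among the species. So compute the sample's SHAP values and show her the largest contributions.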